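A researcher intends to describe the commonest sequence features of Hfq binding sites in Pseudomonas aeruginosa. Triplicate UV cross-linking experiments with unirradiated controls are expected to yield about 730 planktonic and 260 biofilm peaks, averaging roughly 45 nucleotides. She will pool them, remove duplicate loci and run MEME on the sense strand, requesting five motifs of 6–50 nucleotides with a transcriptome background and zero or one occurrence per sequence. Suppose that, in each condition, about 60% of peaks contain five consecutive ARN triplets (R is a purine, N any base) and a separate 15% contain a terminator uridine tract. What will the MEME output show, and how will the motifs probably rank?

MEME should rank an A-rich ARN repeat of roughly 15 nucleotides first, with a U-rich terminator motif probably second. The remaining motifs will probably be weaker variants or insignificant patterns.

MEME ranks by E-value, which reflects both site number and departure from background. Five consecutive ARN triplets rarely arise by chance in 45 nucleotides, and they occur in about four times as many peaks as the uridine tract. Pooling could let the larger planktonic set mask a biofilm preference if the conditions differed, but both features have the same frequencies in each. The ranking therefore represents both conditions, and matches Hfq's binding of ARN repeats on its distal face and uridine tails on its proximal face.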